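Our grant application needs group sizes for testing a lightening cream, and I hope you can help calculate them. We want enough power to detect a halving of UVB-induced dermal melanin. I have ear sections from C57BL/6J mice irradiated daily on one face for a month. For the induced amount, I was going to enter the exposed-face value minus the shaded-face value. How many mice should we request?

A calculation from that difference could leave you badly underpowered. Shaded dermis can lose roughly what exposed dermis gains, so subtraction may double the effect and suggest about a quarter of the mice needed at a given variance.

First stain matched shams alongside your samples. Compare melanin area per millimeter between groups for each face and their sum, which also checks whether this sparsely documented loss affects your mice. Power on half the exposed-face excess over shams, using between-animal variance. If the sum is steady, there may be no net gain to halve.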